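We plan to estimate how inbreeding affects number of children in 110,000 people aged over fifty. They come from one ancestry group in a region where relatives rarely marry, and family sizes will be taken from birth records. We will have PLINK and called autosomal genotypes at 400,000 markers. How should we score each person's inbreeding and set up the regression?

You can't observe the causal genotypes, so you are choosing something to represent them. Whatever else that representative measures will water down the association, because people who score high for unrelated reasons have ordinary outcomes.

Here the causal genotypes are probably rare recessive homozygotes. Frequency-based scores like F_UNI also rise when someone simply draws matching common alleles. Where relatives rarely marry, such draws account for many of the high scores, so you could report a much milder loss of fertility than really occurs.

Use F_ROH, the fraction of the genome in runs of homozygosity over 1.5 Mb. Drop SNPs below 5% minor allele frequency, and SNPs or people missing over 3% of calls. Without imputing or pruning, run:

```
--homozyg --homozyg-window-snp 50 --homozyg-snp 50
--homozyg-kb 1500 --homozyg-gap 1000 --homozyg-density 50
--homozyg-window-missing 5 --homozyg-window-het 1
```

Divide each total in kilobases by 3,000,000, and regress family size on it with age, sex and at least ten principal components. The evidence across labs isn't unanimous, so also get F_UNI from `--ibc` and fit the pair together. If rare variants drive the effect in your cohort, F_ROH should take most of it.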